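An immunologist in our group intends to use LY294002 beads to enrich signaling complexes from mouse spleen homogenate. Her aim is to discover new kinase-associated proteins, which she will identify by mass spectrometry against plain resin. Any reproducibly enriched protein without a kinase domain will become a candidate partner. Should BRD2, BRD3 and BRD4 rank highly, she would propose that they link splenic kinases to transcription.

Those proteins may need no kinase to reach her resin. In human HL60 extracts they dominate LY294002 beads, and the compound binds BRD4's first bromodomain directly. The same is the sensible starting assumption for mouse spleen.

To check, she should divide one homogenate among plain resin and LY294002 resin plus vehicle, saturating I-BET151, or MgATP, then blot BRD4, BRD3 and the proposed kinase. Above-background BET capture that yields only to I-BET151, while the kinase yields only to MgATP, supports direct binding. Without excluding an indirect route yet, she should move all three from her partner list to putative direct binders.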